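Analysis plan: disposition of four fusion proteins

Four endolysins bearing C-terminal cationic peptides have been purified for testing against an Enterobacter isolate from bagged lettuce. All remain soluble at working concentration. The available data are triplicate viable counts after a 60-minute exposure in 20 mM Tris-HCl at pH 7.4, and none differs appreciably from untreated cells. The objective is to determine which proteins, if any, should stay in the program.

No protein will be eliminated on these counts, because another buffer or slightly higher pH can reveal killing that Tris at pH 7.4 conceals. Each will be retested at 37°C, crossing buffer (20 mM Tris or HEPES), pH (7.4 or 8.0) and exposure (0, 1, 3, 6 and 12 hours). The endpoint will be log10(control CFU/treated CFU) from neutralized samples, using surviving storage-buffer controls matched on all three factors. Proteins achieving one log in any condition, confirmed in three independent cultures, will be retained as conditionally active. Those negative everywhere will be dropped.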